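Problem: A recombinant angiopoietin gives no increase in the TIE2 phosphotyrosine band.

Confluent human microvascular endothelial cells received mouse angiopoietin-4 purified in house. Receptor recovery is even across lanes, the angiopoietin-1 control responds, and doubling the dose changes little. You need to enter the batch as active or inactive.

Measure phosphorylated relative to total TIE2 inside cell-cell junctions by immunofluorescence. Weak ligands may stimulate only this small pool, which disappears into a lysate's average.

Fix confluent cultures after an hour's treatment and label both phospho-Tyr992 and total receptor. Select several hundred contacts per condition without consulting phospho staining, remove background and calculate each ratio. Pass the batch as weakly active if it consistently exceeds vehicle over three or more experiments. An inactive verdict requires negative imaging with successful controls. Experience outside overexpressing umbilical vein cells is lacking, so confirm specificity by silencing TIE2.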